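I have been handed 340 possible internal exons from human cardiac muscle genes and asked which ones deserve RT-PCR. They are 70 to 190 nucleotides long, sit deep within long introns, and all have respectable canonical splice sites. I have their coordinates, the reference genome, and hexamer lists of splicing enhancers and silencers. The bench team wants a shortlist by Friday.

I will need the neighboring introns too. Real exons tend to stand out from their surroundings and most pseudo-exons do not, so counting only inside candidates would reward anything in a favorable region.

For each list, I will find the fraction of positions covered in the exon, De, trimming 3 nucleotides from each end. Di will be that fraction across 100 intronic nucleotides per side, skipping the 20 before the exon and the 6 after. My score is (De − Di) / max(De, Di), or zero if both are zero. Positive enhancer and negative silencer scores favor shortlisting.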